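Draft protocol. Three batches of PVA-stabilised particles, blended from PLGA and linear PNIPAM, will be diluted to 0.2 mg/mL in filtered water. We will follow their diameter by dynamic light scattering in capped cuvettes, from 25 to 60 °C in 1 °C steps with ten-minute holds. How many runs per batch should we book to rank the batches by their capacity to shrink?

Comments. Evaporation is the obvious concern in a six-hour run, but the cuvettes are capped.

Before counting replicates, notice that nothing ties these chains into a permanent structure. When a material reassembles during a transition, it can become stuck in a form set by how quickly it crossed. Replicates then reproduce the effect of the schedule.

Uncrosslinked PNIPAM particles end up larger when warmed slowly, possibly because fewer globules nucleate, and waiting in water does not undo this. At your 0.1 °C/min, a batch capable of halving its diameter could lose under a tenth, leaving you little to rank. Book the time this way instead:

1. Take five readings at 25 °C.
2. Heat directly to 60 °C at 10 °C/min or faster, recording the rate the sample achieves.
3. Wait about 30 seconds, longer if readings drift, and take five more.
4. Cool to 25 °C and confirm recovery. Run three to five cycles per batch.
5. Locate the transition in a separate stepped run.
6. Rank the batches on jumps at matched rates, reporting the rate beside each reduction.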